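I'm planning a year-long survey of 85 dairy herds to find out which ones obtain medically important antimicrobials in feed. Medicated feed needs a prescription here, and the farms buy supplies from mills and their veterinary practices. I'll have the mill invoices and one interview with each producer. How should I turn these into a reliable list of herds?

Most people would start by checking the invoices against the interviews and accepting the list if they agree. Yet both can name exactly the same herds and leave out other buyers.

Ask every practice serving each herd for premix sales and prescriptions, including handwritten ones and older ones still valid. Trace each prescription to a mill delivery, a veterinary sale or no purchase. Trace deliveries back too, since a few lack a valid prescription.

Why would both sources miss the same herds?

Invoices miss them because premix bought directly from a veterinarian never passes through the mill. Why interviews also miss them is unknown. An interview held partway through the year can't capture later purchases, but that isn't an established explanation.

The gap is known from Québec dairies, so check yours herd by herd, leaving out ionophores, which would hide it. Count every herd with a purchase or reported use in any source, and list unfilled prescriptions separately. If the practices won't share their records, report your count as a minimum.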